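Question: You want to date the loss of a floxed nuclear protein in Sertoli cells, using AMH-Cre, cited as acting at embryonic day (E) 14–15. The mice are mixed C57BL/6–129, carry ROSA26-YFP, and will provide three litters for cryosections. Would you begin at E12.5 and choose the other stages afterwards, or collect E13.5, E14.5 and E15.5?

Model answer: The second schedule centres on a published date as though it marked a beginning. Any such date depends on which stages were examined and how sensitively, so the event may be considerably older. All three litters could then show labeled cells without protein, leaving neither transition dated.

Begin at E12.5. This driver can label essentially every Sertoli cell by then, with protein loss following about a day later, although experience varies between labs and needs checking in your colony. If labeling is complete, spend the second litter on E11.5, sexing the embryos by PCR, and the third on E13.5 if protein was still present. If E12.5 is unlabeled, move later. Report labeling and protein loss as separate intervals. Should E11.5 also be fully labeled, state only that recombination occurred by E11.5.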